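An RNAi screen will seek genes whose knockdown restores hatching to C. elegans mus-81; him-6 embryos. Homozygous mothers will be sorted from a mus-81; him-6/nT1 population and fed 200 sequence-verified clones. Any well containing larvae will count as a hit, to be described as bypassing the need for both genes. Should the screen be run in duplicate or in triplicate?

**Model answer.** Mislabelled clones, the familiar hazard, are dealt with by the sequencing.

The hit rule, however, rests on a baseline obtained from just one source. Repeats drawn from that source reproduce its peculiarities faithfully, so their agreement cannot show that the baseline belongs to the genotype. Here every mother descends from an nT1 stock. Control wells should look convincingly barren, but a hit might merely relieve something peculiar to that stock, and would be credited with bypassing a requirement that was never absolute.

Neither number of replicates solves this. Although the mothers have lost the balancer, mus-81; him-6 gives 0% viability from him-6/nT1 parents and about 15–20% from mus-81/hT2; him-6 parents, for reasons still unknown. Use the hT2 stock, taking first-generation non-green L4s. Measure the fraction of eggs hatching on empty-vector bacteria, and redefine a hit as a reproducible rise above that fraction, since larvae are now expected without any rescue. Then choose the number of replicates from the variation among those control wells.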